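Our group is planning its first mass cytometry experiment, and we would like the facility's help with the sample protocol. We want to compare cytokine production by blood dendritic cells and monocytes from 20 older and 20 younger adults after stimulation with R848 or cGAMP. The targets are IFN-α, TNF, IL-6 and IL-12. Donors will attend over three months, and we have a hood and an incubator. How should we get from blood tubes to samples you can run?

I'd stimulate fresh whole blood on each visit, then fix and freeze it so that we can barcode and stain in batches. This avoids the loss of pDC function that comes with freezing live cells.

- Collect into sodium heparin, since EDTA impairs responses. Keep the blood at room temperature and start within two hours, at a consistent time of day.
- Set up 1 mL each for unstimulated, R848 (about 5 µM) and 2'3'-cGAMP conditions. cGAMP enters cells poorly, so titrate around 10 to 100 µg/mL.
- Incubate for six hours at 37°C, adding brefeldin A (5 µg/mL) to every tube at two hours. Adding it at the start blocks STING trafficking and can suppress pDC IFN-α. Adding it much later can miss the early IFN-α burst, making a brief response look weak.
- Add a whole-blood fixative such as Smart Tube Proteomic Stabilizer according to its instructions, then store at −80°C and bring us the tubes on dry ice.

Before recruiting, take two or three donors through the entire process with us. This checks the timing, pDC numbers and which antibody clones tolerate fixation. The best block time may differ between stimuli, so compare two and four hours on the same draw. If cGAMP responses are poor, try diABZI or fresh PBMCs.

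Use single lots of aliquoted stimuli, interleave older and younger donors, and freeze extra stimulated aliquots from one donor as a reference for every batch. Keep reagents free of metals, particularly barium from washed glassware, and ask donors about recent gadolinium contrast scans.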